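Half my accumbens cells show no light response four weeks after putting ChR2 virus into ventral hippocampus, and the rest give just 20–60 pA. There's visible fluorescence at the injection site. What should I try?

Most likely too few ChR2-expressing axons reach the cells you're patching. Look for fluorescent fibers in the accumbens slice itself: sparse fibers point to location or expression, while bright fibers with small currents point to light delivery.

1. Record in the densest fibers, usually in dorsomedial shell. Input to core and lateral shell is weaker, whereas well-labeled medial shell often gives hundreds of pA.
2. Section the injection site to confirm that it covers ventral subiculum and CA1, since dentate or CA3 labeling contributes little. In mice, start near AP −3.4, ML 3.0, DV −4.5 mm from bregma, with 300–500 nl at about 5 × 10¹² vg/ml.
3. If placement is good but fibers are faint, wait six to eight weeks for terminal expression.
4. Measure the light under the objective. Aim for about 5–10 mW/mm² at 470 nm, using 2–5 ms pulses every 20 seconds with the field stop open.
5. Use a cesium internal at −70 mV, keep access below 25 MΩ, and omit TTX while troubleshooting.

If responses stay small, patch fluorescent hippocampal cells. Brief flashes should make them spike reliably. If they don't despite adequate light, switch to a fresh lot of AAV5 or AAV9 carrying CaMKIIα-ChR2(H134R), stored in single-use aliquots.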